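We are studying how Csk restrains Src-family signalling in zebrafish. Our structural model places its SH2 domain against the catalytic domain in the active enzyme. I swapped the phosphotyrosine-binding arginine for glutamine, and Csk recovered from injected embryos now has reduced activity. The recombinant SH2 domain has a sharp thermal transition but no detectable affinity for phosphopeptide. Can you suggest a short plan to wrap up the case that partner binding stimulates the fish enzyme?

Find out first whether glutamine also affects the side of the domain that activates Csk, since a local disturbance can escape a thermal melt.

1. Purify both SH2 variants with ¹⁵N labelling.
2. Take ¹H-¹⁵N HSQC spectra without ligand, using the same buffer, temperature and concentration.
3. Assign the peaks and highlight those that move or vanish on your model.

Highlights around the pocket alone strengthen your case. Highlights at the catalytic-domain contact leave two possible causes for the reduced activity, so you would need independent evidence, such as phosphopeptide stimulating purified wild-type Csk.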